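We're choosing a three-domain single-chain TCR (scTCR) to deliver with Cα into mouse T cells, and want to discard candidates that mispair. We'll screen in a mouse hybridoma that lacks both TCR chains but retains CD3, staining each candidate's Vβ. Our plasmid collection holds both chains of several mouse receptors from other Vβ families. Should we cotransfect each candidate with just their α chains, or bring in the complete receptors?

You needn't fear that the hybridoma can't export receptors, since it retains CD3. Think instead about which potential partners each design leaves out. Wherever molecules compete for assembly, removing the favoured partner lets the runner-up collect material it would seldom get.

In a mouse T cell, endogenous β takes up α, while your Cα occupies the scTCR. Your first design removes both, so I'd expect it to make usable candidates look bad. With human α chains in TCR-negative cells, nearly any lone α rescues an scTCR, and adding β can cut the signal about fivefold. I suspect the same direction in your system, but don't assume that size. Mouse α chains pair especially well with mouse Cβ, and for you they are the relevant ones, so more mispairing may remain.

Use the complete receptors, keeping an α-only well beside each to check how much β removes. Include scTCR alone as background and scTCR with Cα as the reference. Then test with Cα added too, reading cognate multimer, because Vβ will now also report correct assembly.

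To detect Vα replacement, silence each candidate with a CDR3α point mutation and confirm that, with Cα, it is displayed but binds no multimer. Add its intact parental α and look for restored binding, using a nonparental β as competitor. Confirm in primary mouse T cells, and discard candidates only for mispairing that survives β and Cα.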